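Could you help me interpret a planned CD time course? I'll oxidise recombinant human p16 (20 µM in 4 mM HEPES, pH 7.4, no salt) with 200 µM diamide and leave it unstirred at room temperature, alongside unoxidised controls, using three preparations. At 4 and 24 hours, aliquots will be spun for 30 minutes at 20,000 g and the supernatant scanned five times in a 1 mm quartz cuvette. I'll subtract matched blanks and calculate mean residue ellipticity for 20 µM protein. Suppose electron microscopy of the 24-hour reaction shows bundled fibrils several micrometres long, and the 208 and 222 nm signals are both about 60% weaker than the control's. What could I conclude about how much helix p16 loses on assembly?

Let's start with what reaches the cuvette. The CD signal depends on both conformation and the amount of protein in the beam, and we divide both spectra by 20 µM. That assumes the spin removes the same fraction from each sample. Soluble control p16 will stay in the supernatant, but bundled fibrils several micrometres long should largely pellet in 30 minutes at 20,000 g. The concentration error therefore doesn't cancel, and we discard the material whose structure we wanted.

How large would that loss need to be? If we pellet 60% of the protein and leave 8 µM with its native fold, both bands weaken by exactly 60%. That is entirely plausible for a reaction containing such bundles. Equal weakening at 208 and 222 nm also fits having less of the same protein, whereas conversion to beta sheet should change the shape, moving it towards a single minimum near 218 nm.

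We might also worry about aggregates settling during the scans, but the spin has already removed anything large enough to settle within minutes. Any such effect will be tiny beside the loss to the pellet.

So we can't conclude how much helix p16 loses on assembly. The likeliest reading is that roughly 60% of the protein has sedimented and the remainder is still largely helical. The fibrils may well have lost helix, but these spectra don't measure them. We should measure each supernatant's concentration, using an assay that tolerates diamide since it interferes with absorbance at 280 nm, and recalculate the ellipticity. If the spectrum then overlays the control, depletion explains the drop. For the fibrils themselves, we can examine the washed pellet by FTIR, or run CD on a dispersed, unspun sample of known concentration, checking for scattering and absorption flattening.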